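What else does an inhibitor touch? Lipase inhibitors are put on arteries to see whether sparing a signalling lipid strengthens relaxation. At doses customary for cells, they reportedly relax the vessel themselves, for unknown reasons, and so mimic the result sought.

In the kidney's urine-collecting funnel, isradipine abolishes visible calcium waves, apparently implicating its target, the L-type calcium channel. Yet it also blocks T-type channels, which may explain part of the loss. Both experiments risk crediting one target with two effects.

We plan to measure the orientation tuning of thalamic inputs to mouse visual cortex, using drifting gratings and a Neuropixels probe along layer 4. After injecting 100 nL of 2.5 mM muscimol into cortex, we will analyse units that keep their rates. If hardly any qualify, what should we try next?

This selection assumes that the drug affects only its target. Any second contributor that also declines gets counted with the first. Here thalamic axons, like T-type channels, may decline too, and would be discarded as cortical. Lowering the dose helps in arteries, but here might leave local cells firing.

Muscimol can cut axonal firing by about 80%, possibly through lost cortical feedback. Labs disagree, so check by looking for residual firing instead of unchanged rates:

1. Restore clusters rejected merely as small or multi-peaked.
2. Average raw waveforms across channels. Seek a brief spike, then a second peak lasting over 1 ms across more than 10 channels.
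3. Keep those still firing beside nearly silent neurons, and measure their tuning from pre-drug trials.
4. Inject thalamic tetrodotoxin (100 nL, 100 µM), which should abolish the remainder.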